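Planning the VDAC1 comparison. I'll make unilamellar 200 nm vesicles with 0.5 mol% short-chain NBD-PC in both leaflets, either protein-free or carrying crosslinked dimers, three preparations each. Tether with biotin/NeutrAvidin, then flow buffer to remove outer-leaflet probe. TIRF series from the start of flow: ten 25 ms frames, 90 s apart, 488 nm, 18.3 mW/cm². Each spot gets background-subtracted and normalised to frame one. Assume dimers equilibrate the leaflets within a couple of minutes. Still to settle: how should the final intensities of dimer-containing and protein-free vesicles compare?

I'll start with how much probe can leave. A 200 nm vesicle holds roughly 350,000 lipids, so about 1,750 are labelled, with slightly over half outside. Unassisted PC flip-flop takes hours or longer, whereas ten frames span 13.5 minutes. Protein-free vesicles should therefore keep their inner probe, while dimers have time for several rounds of leaflet equilibration.

Could bleaching imitate that loss? Total exposure is 0.25 s, giving about 4.6 mJ/cm², or roughly 10¹⁶ photons/cm². With an NBD absorption cross-section near 10⁻¹⁶ cm², I get about one excitation per molecule, or a few with TIRF enhancement. Appreciable bleaching would need hundreds to thousands, so I can dismiss it.

Next I wonder whether buffer alone removes probe fast enough. A long-chain lipid would stay put, but short-chain NBD-PC desorbs over roughly seconds to a minute or so, and flow continually carries it away without any acceptor to saturate. Removal would have to take many minutes to leave much outer probe at the end.

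That same mobility makes me consider loss before frame one. If dilution or rinsing had already stripped the outer leaflet, controls would stay near 100% and dimer vesicles would start dim. This needs a large aqueous sink, though. In a static chamber at adequate lipid concentration, the probe stays mostly membrane-bound, and imaging begins with the flow. I would avoid extreme dilution or a preliminary rinse, and a twofold fall in the controls will confirm that the starting point was captured.

I expect protein-free vesicles to plateau at roughly 45–50% of their initial intensity. Dimer-containing vesicles should lose probe from both leaflets and finish near background, probably at a few percent to about 10%. Any vesicles in the protein preparations that lack an active dimer will remain near half.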